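A quick reader, seeing bands at both known sizes of the protein RUFY1, would add them together. Yet in HeLa extracts probed with antibody sc-398740, the lower band survives depletion of RUFY1. It contains another protein of the same size, so the sum is too high.

A signal in the right place may thus have the wrong source, which becomes apparent when the intended source is taken away. Consider a worked case.

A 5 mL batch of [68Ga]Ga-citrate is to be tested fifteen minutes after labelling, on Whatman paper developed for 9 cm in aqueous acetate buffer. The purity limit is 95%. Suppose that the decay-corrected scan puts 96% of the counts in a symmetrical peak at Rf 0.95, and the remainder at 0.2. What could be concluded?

The fast peak, like the lower band, has been named from its location, and any free gallium within it would count as product. In this system free gallium can divide between Rf 0.2 and 0.95, probably because some forms an acetate complex. The fraction is unknown, but if half travelled, this batch would be only 92% pure. The reading is an upper bound and cannot establish a pass.

Laboratories differ on this behaviour, so perform the equivalent of the depletion: run generator eluate, which contains no product, and look for a fast peak. Retest the batch on iTLC-SG in 0.1 M sodium acetate and 0.1 M acetic acid, confirming that eluate stays near 0.1 while product runs near 0.9. Measure colloid as the origin fraction of a second iTLC-SG strip developed in acid-citrate-dextrose solution A.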